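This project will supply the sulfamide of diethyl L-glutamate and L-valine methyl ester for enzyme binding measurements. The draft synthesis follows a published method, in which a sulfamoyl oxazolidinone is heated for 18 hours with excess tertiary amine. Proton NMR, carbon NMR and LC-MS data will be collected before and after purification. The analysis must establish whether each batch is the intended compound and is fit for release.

Measure the diastereomer ratio first, in crude and purified samples, because prolonged hot base may invert α-centres without changing the mass. Anticipate doubled carbon signals, and never dismiss them as minor contamination. Integrate resolved methoxy or NH peaks, confirming separation by spiking with the D-valine analogue.

If a mixture appears, switch routes. Prepare the sulfamoyl chloride using sulfuryl chloride without base, add its partner, chill, add triethylamine last and allow 30 minutes at room temperature. Evidence for the cause is thin, so the replacement batch must pass the same test.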